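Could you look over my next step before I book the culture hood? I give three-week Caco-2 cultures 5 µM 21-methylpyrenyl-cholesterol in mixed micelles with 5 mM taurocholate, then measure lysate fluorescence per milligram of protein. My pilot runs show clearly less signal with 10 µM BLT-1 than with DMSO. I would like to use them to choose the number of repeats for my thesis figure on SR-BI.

Go ahead and size the experiment from your pilot. For each independent run, subtract the BLT-1 mean from the DMSO mean. Take the standard deviation of those differences, s, and choose the smallest drop worth detecting, d. Enter d/s into a paired t-test power calculation with two-sided alpha of 0.05 and 90% power. Round up and allow some margin, since small pilots estimate variance poorly.

This kind of planning fails when the tracer is 22-NBD-cholesterol. In micelle-fed Caco-2 cells, its signal remains around the vehicle level despite SR-BI inhibition, and no number of repeats recovers the hidden effect. You are using the pyrene analogue, which depends on its carrier and can be expected to fall by more than 60%. The most important choice is therefore already right.

Experience varies among laboratories, so check the size of the drop in your own runs. Should an examiner suggest NBD as a passive comparator, it would need validation, as it can respond to high ezetimibe doses in Caco-2 cells and to SR-BI loss in mouse macrophages.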